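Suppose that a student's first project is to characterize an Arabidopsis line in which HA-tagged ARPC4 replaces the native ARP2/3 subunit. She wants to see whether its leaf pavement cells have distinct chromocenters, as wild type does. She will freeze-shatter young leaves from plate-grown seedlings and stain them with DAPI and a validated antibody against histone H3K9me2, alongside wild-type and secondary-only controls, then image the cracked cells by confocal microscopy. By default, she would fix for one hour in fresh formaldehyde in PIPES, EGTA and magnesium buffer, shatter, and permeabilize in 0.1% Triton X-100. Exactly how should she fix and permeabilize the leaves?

We need to preserve compact heterochromatin and get an antibody to it, so let's see whether the default fails at either. Formaldehyde crosslinks histones in place, and H3K9me2 ordinarily stains well after an hour of fixation. PIPES, EGTA and magnesium make a familiar cytoskeletal buffer, but it suits nuclei too. We might worry that a chelator would loosen chromatin, except that EGTA strongly prefers calcium and leaves most of the magnesium free.

Next we have access. The cuticle and air spaces slow the fixative, but formaldehyde is small and these leaves are young and thin, so the usual infiltration will do. Antibodies cannot readily cross the wall, and Triton won't change that. However, shattering opens the wall, and she is imaging the cracked cells, so we gain little from enzymatic digestion. That leaves membranes, including the nuclear envelope, which 0.1% Triton permeabilizes.

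Does the genotype change anything? If we were localizing ARP2/3, we would think about preserving fine actin or extracting a membrane-associated pool. Here we are detecting neither actin nor HA. Even if the tagged line had altered walls and cracked differently, we would be unlikely to mistake poor antibody entry for lost chromocenters, because DAPI shows them independently. The wild type tells us whether the preparation worked, and the secondary-only sample shows background and autofluorescence.

We are left with little risk that her default would hide or create chromocenters, so she should use it. With conventional values filled in, that means infiltrating the leaves and fixing for one hour at room temperature in fresh 4% formaldehyde in 50 mM PIPES, 5 mM EGTA and 5 mM magnesium sulfate, pH 6.9. She then rinses, freeze-shatters, permeabilizes in 0.1% Triton X-100 for about 15 minutes, and washes before blocking and staining as usual.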